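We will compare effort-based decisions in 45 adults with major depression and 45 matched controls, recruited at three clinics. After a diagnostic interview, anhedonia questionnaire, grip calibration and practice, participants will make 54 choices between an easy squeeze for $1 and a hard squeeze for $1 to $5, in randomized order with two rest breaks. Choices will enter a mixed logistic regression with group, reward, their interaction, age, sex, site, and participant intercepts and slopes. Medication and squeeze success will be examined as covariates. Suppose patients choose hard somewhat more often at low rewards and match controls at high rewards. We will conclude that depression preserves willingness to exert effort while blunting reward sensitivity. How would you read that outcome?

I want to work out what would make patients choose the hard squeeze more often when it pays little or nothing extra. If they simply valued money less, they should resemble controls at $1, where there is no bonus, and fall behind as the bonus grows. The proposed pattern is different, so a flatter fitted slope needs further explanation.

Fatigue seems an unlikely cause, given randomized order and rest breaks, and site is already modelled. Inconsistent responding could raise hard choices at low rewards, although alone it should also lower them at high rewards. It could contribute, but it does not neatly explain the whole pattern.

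Who, then, is making those unpaid hard choices? The average cannot tell me whether most patients do it occasionally or a handful do it every time. As an illustration, if flexible participants choose hard on 20% of low-reward trials, making one person in five an always-hard responder raises the mean to 36% and cuts the rise with reward by a fifth. Those people also prop up the $5 average, so matching controls there could conceal reduced effort among the other patients. An imbalance in that subgroup could thus generate both halves of your conclusion, and normally distributed intercepts and slopes cannot be trusted to absorb it.

I would prespecify a count of always-hard responders by group, and fit the model both with and without them before interpreting it. Labs differ on whether patients include more such people, so this needs checking here. If they are rare and balanced and the pattern survives, your reading gains support. If a high-reward deficit emerges, report it alongside the subgroup frequencies, noting that exclusion itself lowers the mean and that always choosing hard need not signify high motivation.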